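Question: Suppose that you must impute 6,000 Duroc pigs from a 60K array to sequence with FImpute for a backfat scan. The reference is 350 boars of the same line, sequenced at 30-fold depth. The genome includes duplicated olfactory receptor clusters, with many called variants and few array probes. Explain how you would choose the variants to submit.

Model answer: Shallow sequencing is the usual concern with a reference, but 30-fold depth is ample. More important is that the ratio of unknown to observed sites varies along the genome. Where many alternatives share the same few observations, a method cannot choose among them, and checking each site's quality won't reveal this.

The receptor clusters fit that description, and their probes probably cannot distinguish the haplotypes. Real backfat associations there could be weakened. In sheep and cattle, a few such megabases can even abort an entire FImpute chromosome, so the same should be suspected in pigs.

After standard filtering, I would count variants and probes in non-overlapping 1-Mb windows, flagging those with few probes and excess variants relative to the chromosome median. If a chromosome aborted, I would remove its worst block from reference, targets and map, renumber, rerun, and declare that block untested. Remaining flagged windows would stay in. I would assess them by five-fold cross-validation on masked, withheld boars, distrusting associations where the correlation fell below about 0.7.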